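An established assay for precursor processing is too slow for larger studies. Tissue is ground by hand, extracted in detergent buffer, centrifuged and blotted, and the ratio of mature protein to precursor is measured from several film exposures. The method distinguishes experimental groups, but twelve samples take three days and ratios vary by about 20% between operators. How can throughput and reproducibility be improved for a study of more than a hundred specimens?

Keep the blot, since it separates the two forms, but replace hand grinding with a bead mill and film with fluorescence imaging. Those steps probably cause most of the operator variation.

- Homogenise 20 to 30 mg of frozen tissue in 10 to 20 µl of freshly inhibited buffer per mg, 24 tubes at a time. Start with two 30-second cycles, cooling between them.
- Standardise extraction and spin times, measure protein by plate BCA assay, and freeze denatured aliquots the same day.
- Use 26-well precast gels and rapid transfer, so that 120 specimens fit on about six gels.
- Quantify both bands from one unsaturated scan with fixed background settings, after checking linearity with a dilution series. A within-lane ratio needs no loading control.
- Randomise groups across batches, blind the analysis and put a pooled reference on every gel.

First, have two operators process about twelve split specimens by both methods, checking that the group difference survives and aiming for variation near 10%. If disagreement persists, exchanging extracts will show whether it arises in extraction or blotting. Detergent sometimes extracts the two forms unequally and skews the ratio; this may not apply to your protein, so check by blotting a few pellets dissolved in hot SDS. The full study should then take one to two weeks.

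Without a fluorescence scanner, camera-based chemiluminescence works well. For recurring studies, capillary immunoassay saves more labour, while ELISA is suitable only with antibodies proven to distinguish the forms.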